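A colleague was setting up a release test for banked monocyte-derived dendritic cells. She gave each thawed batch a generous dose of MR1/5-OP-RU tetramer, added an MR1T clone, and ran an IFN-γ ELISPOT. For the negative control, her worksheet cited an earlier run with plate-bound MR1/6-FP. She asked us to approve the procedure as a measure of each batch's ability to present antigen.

Rerun MR1/6-FP in solution with the thawed dendritic cells before approving this test. Although silent on plastic, it can stimulate a clone when dendritic cells receive high concentrations, so her generous dose may produce spots that do not depend on 5-OP-RU. Dilute both tetramers in parallel from that dose to well below 0.1 pM, judging every point against reagent-free cocultures. Set the release dose where the agonist response is clear but unsaturated and the control matches background. Evidence for this rise covers only one clone, so hers needs its own curve.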